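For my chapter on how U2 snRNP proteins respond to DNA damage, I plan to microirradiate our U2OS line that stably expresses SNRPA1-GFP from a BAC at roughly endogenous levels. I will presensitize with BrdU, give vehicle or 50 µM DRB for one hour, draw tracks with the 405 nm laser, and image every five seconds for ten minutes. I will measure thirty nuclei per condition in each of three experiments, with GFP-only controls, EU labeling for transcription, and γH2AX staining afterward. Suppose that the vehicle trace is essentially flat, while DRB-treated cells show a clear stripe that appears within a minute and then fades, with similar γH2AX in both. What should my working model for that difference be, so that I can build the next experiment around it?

A stripe needs both a binding site at the damage and protein that is free to reach it, and DRB could change either. Much of the U2 snRNP in a transcribing nucleus is busy on nascent RNA. After an hour of DRB there are far fewer new introns to occupy it, so I would expect more of your SNRPA1 to be available, even though some will collect in speckles.

The duller explanations look weak. Similar γH2AX argues against DRB simply increasing the damage, although that stain can saturate. Expression from the BAC makes an overexpression artifact unlikely, and if GFP alone forms no stripe, you can set aside nonspecific accumulation of the tag. The 405 nm laser can bleach GFP, but it should do so in both conditions, and your EU labeling will tell you whether the drug worked.

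The more serious alternative is that the flat trace hides two opposing movements. Damage silences nearby transcription, so U2 could be leaving RNA in the track while other U2 arrives at lesions, and DRB would unmask the arrival by removing the departure. But look at the timing. Your stripe fades, whereas local silencing should outlast the movie. If both were happening in vehicle cells, I would expect the track to turn dark once recruitment subsided. Staying flat for ten minutes would require a rather lucky match in both size and timing.

It is also possible that DRB changes the damaged chromatin so that it binds U2 better. Nothing here excludes that, but it requires an extra effect of the drug, while release from splicing follows directly from blocking elongation.

So take as your working model that damage creates a brief binding opportunity in both conditions, and that ongoing splicing leaves too little free SNRPA1 to make a visible stripe. I am moderately confident of this, and it does not yet imply a role in repair. Build the next experiment around a DRB treatment and washout series, measuring nucleoplasmic mobility by FRAP and stripe height in parallel cells. The model predicts that the rapidly moving fraction and the stripe will rise together, then fall together as EU incorporation returns. A stripe that appears with no change in mobility would point you toward the damage site instead.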